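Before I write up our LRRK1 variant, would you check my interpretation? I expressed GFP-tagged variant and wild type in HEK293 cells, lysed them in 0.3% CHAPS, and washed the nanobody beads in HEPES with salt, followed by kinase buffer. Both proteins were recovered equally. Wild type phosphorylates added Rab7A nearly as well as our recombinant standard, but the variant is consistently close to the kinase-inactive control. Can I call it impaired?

Go ahead and report that the variant has reduced kinase activity in this assay. Good recovery with a weak signal can mislead when LRRK1 comes from a 1% Triton X-100 lysate, because that detergent lowers activity without lowering yield. The remedy in that case is 0.3% CHAPS or 1% digitonin, which leaves the enzyme behaving more like recombinant protein. You already lysed in CHAPS, and your washes contained no Triton. Your wild type also confirms that the preparation supports activity, so the ordinary interpretation stands.

For each independent experiment, divide phospho-Ser72 Rab7A by total Rab7A and then by the LRRK1 signal. Express the variant relative to wild type, and plot the individual replicates with the kinase-inactive background beside them. State the lysis and wash conditions in your methods. You do not need to repeat the work in another detergent.

If you later add direct blots of cellular phospho-Rab7A, Triton is suitable for those. CHAPS extracts only around half as much Rab7A, so use a single detergent throughout that comparison.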